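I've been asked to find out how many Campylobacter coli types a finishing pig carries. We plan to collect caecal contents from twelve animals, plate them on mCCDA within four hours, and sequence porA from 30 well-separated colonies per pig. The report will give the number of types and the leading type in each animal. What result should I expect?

Most of the growth will go in the bin, and appearance decides what is saved. Whenever the property that gets something collected varies among the things being counted, the collection gives a skewed account of the whole. Cultured mouse intestine is like this: it sheds its villi into the medium, so harvesting only the tissue can miss an entire gene response.

My tidy colonies correspond to that tissue, and the merged growth to the medium. So I suspect I'd see too few types, perhaps one per pig, and possibly name the wrong leader.

That needs testing in pigs. In chicken caeca, though, dozens of matching Campylobacter picks neither establish dominance nor limit other types, even without enrichment. They often miss abundant types growing on the same plate, perhaps because those spread or grow differently.

I'll mix each sample and freeze a portion before plating. After picking, I'll sweep up all the growth, confluent patches included. Then I'll extract DNA from both, bead beating the frozen portion, amplify the porA short variable region in triplicate, and sequence deeply. If picking is fair in pigs, the picks should agree with the reads within sampling error. Either way, I'll take abundance from the direct reads and culturability from the sweep.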